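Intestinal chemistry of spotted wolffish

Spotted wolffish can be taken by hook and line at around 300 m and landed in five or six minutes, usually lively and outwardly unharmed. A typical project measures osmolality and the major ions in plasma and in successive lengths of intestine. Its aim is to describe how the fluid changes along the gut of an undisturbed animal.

Take resting values from fish that have recovered in aerated seawater at seabed temperature. Even a brief haul, in a species lacking a swim bladder, appears able to force seawater into the gut. The anterior fluid gains Na⁺, Cl⁻ and osmolality while its Mg²⁺ is diluted, producing a false appearance of absorption along the intestine.

Allow nine days or more, ending with at least four without feeding or handling. Because the necessary duration is uncertain, sample on several dates until values settle. Dissect some fish at landing, and label these as capture-affected.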